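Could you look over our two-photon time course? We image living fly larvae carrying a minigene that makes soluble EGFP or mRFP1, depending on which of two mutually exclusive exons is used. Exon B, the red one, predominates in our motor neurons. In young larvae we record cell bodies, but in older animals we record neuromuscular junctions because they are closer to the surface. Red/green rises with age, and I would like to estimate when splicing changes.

A curve through those points could report a developmental switch that is really your move from somata to terminals. Terminals can exaggerate the dominant exon even with soluble fluorophores, which predicts exactly your trend.

Rebuild the series using junctions at every age, with fixed excitation and detection settings, avoiding red aggregates. Add a line with the colors exchanged. At each age, take R1 as red/green from your current line and R2 as green/red from the new one. Plot sqrt(R1 × R2), the molar B:A reporter ratio, and check that red detection efficiency, sqrt(R1/R2), stays steady.

Where both compartments are accessible, calibrate each separately and compute log2[(terminal B/A)/(somatic B/A)] per larva. An exon-linked shift keeps its sign in both lines, whereas a color effect, such as unequal attenuation with depth, reverses it. Also try sparser labeling and different background estimates.

Support for this shift comes from a single gene, so test both directions and borrow no correction factor. Because fluorophores accumulate, confirm the timing of any remaining change with endogenous RNA.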